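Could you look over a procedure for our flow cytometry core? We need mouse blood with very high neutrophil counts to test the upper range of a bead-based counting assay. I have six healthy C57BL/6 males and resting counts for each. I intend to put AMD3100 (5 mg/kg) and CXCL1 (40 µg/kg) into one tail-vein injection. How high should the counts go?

Neutrophil responses to these agents roughly add, even with separate injections, so expect 10 to 14 times resting counts, at most about double either alone. Drop the shared syringe, because simultaneous delivery at your doses can quickly kill healthy mice. Inject AMD3100, wait 20 minutes, then give intravenous CXCL1, a sequence that has been tolerated. Evidence for the danger is thin and laboratories' results differ, so check the sequence in two or three animals first. Agree on humane endpoints, watch continuously after CXCL1, and stop at any distress.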